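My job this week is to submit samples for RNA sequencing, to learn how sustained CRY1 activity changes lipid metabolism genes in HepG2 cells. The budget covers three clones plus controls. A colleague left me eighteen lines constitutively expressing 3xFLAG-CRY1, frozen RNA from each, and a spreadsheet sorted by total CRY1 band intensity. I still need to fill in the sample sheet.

The sequencing will only be useful if I choose lines with increased CRY1 activity, and this ranking cannot establish that. By inhibiting CLOCK-BMAL1, the transgene can reduce both native CRY1 and the PER proteins that keep CRY1 stable. Some good candidates might be at the bottom of the spreadsheet, below parental, even with ten times the mRNA. All eighteen stay in consideration.

First I'll look for full-length FLAG signal, counting faint bands. Every positive line then gets DBP qPCR beside parental and empty-vector cultures. I'll calculate 2^(−ΔΔCt), where ΔCt is DBP minus reference and ΔΔCt is clone minus control. GAPDH is a poor reference because CRY can repress glycolysis.

I'll submit three independent lines with reproducible repression beyond control scatter, favoring those with lower PER1 and PER2 and higher BMAL1. Lipid gene expression must play no part in that choice.

Reduced total protein has little evidence behind it so far, so I won't demand that either. Quantifying the tagged and native bands will show whether it happens here.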